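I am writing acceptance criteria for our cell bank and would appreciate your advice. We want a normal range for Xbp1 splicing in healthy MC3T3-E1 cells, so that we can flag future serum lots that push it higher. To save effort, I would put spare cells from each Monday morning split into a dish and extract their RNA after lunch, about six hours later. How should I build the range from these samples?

Untreated MC3T3-E1 cells splice Xbp1 substantially after an ordinary split, with levels peaking around 6 hours after plating and regaining baseline by 24 hours. Your after-lunch samples would therefore define the passaging peak as normal. A range set that high could let a stressful serum lot pass, and collecting more such samples would not correct it.

Keep seeding the spare cells on Monday, but lyse them in the dish on Tuesday, a full day later. Build the range from those spliced fractions, and use the same surface and timing for every lot you assess.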